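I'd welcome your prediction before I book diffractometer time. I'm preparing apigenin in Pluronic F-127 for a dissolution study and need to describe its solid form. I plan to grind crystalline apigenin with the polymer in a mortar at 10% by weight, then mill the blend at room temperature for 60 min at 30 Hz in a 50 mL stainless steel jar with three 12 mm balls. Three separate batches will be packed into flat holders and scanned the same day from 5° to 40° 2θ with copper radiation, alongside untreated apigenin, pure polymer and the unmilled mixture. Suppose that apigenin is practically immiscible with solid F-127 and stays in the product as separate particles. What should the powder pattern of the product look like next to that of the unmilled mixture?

Let's start with what separate phases give us: their patterns add. Both blends contain 10% apigenin, so dilution and X-ray absorption are matched. What differs is the milling.

Could an hour of impacts make apigenin amorphous without any mixing with the polymer? Milling does that to some neat drugs, and our untreated reference wouldn't reveal it. But here 90% of the charge is soft, waxy F-127, which deforms and cushions the crystals. If the jar warms towards the polymer's melting point, around 55 °C, it transmits still less stress. Apigenin is a rigid, strongly hydrogen-bonded, high-melting crystal, and this mobile, immiscible polymer offers little to stabilise a disordered form. We would have to disorder most of the drug to erase its peaks, and smaller crystallites with some surface damage are much likelier.

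We also can't assume that preferred orientation cancels. Unmilled crystals may align in a flat holder differently from milled fragments. That can change individual peak heights noticeably, but it won't move the peaks or remove the whole set, so we shouldn't read a lower peak as a percentage of amorphous drug.

We should therefore expect much the same pattern as the unmilled mixture. The strong F-127 peaks near 19° and 23° will dominate, with weaker apigenin reflections at unchanged positions, most easily seen at roughly 7°, 11° and 14–16°. They may be somewhat broader and lower. We would describe that product as crystalline apigenin dispersed in semicrystalline F-127.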